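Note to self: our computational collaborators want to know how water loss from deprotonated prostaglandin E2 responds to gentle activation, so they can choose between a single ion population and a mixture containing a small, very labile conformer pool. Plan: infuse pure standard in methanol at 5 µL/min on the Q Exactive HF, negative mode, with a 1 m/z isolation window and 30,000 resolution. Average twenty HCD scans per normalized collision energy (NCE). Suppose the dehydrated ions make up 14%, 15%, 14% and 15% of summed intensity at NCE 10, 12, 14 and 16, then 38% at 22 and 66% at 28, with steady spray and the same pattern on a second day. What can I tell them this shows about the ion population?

The dehydrated fraction sits near 15% across four settings and then climbs steeply. A small labile pool that is exhausted early, followed by a sturdier majority, would give that shape. But the Orbitrap counts fragments formed anywhere after isolation, and NCE is a requested setting, so that reading requires both that the water is lost in response to HCD and that activation really increases from 10 to 16.

Dehydration in the bottle or source is an unlikely explanation, because the narrow window around m/z 351 rejects anything already at 333. An isobaric contaminant is also unlikely to supply so much signal from a pure standard. Steady spray, averaging and agreement between days dispose of noise, although a fixed instrument effect would repeat just as faithfully.

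The energy axis is harder to trust. Ions need some acceleration to enter the cell and be trapped, and they also collide with gas in the C-trap. For a singly charged ion this light, your lowest settings correspond to small voltages, where a minimum applied offset or the activation from transfer could dominate. Those four settings might therefore be nearly the same experiment. Prostaglandin E2, a beta-hydroxy ketone, loses water easily, so a single population could give a constant 15% until the requested energy rises above that floor.

The flatness cannot settle this, since an exhausted pool and unchanging activation both predict it. More scans would only sharpen the same ambiguous shape.

I would tell them that water loss is reproducibly about 15% at NCE 10 to 16 and rises by 22, but that this does not distinguish one population from two, and they should not fit a 15% labile pool. Before sending the numbers, check the scan headers for the applied energy in electronvolts, remembering that it omits transfer heating. I am confident the data cannot establish a mixture, and moderately confident that the plateau comes from the instrument.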